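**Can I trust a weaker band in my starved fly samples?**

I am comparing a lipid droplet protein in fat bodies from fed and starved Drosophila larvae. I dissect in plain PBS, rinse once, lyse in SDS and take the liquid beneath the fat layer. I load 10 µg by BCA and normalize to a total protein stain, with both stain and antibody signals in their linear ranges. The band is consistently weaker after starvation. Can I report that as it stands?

**Best answer:** Yes, report it as a decrease relative to total protein. This normalization goes wrong when fat cells are isolated in buffer containing bovine serum albumin (BSA). Albumin lingers through washing and counts as sample, making the target look scarcer, and it can also bind antibodies nonspecifically. That is why cells destined for immediate lysis should be isolated without it, digestion included.

Your tissue went from plain PBS into SDS, so there was no added albumin to carry over. Divide each band by its lane's total protein signal and compare your biological replicates as usual.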